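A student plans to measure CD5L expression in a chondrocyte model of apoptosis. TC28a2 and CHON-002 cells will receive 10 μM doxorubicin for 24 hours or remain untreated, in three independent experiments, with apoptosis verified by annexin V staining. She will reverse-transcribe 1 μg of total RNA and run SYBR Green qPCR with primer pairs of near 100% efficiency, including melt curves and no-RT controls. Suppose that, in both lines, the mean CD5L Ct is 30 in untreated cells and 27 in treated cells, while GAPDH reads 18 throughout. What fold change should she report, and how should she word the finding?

I start with the arithmetic. The CD5L minus GAPDH difference goes from 12 cycles to 9, so ΔΔCt is −3, which at near 100% efficiency means eightfold.

Could dying cells distort the reference? GAPDH would have to fall eightfold to create this result, yet it stays at 18 with equal RNA input. A Ct of 30 is low expression but normally quantifiable, and clean melt curves and no-RT controls would exclude primer dimers and genomic DNA.

I also wonder whether the rise is peculiar to doxorubicin. It could well be, because the drug causes DNA damage and oxidative stress alongside apoptosis, and annexin V confirms death without showing what induced the transcript. That would matter for a claim about apoptosis in general, which needs an unrelated trigger, but it leaves the measured response to this drug intact.

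I would have her report about an eightfold increase, with an interval calculated from the three experiments' ΔΔCt values for each line. She could write: "Treatment with 10 μM doxorubicin for 24 hours, which induced apoptosis as assessed by annexin V staining, increased CD5L mRNA approximately eightfold relative to untreated cells in both TC28a2 and CHON-002, normalised to GAPDH."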